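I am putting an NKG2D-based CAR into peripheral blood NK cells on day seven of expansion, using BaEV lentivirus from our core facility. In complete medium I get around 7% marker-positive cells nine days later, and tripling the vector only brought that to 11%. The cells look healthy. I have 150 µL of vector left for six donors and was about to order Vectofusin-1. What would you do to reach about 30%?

Your medium is probably too runny. Bringing it from about 0.8 to 3 centipoise (cP) with methylcellulose can lift CAR transduction around fivefold, with no apparent cost in viability. BaEV suits this approach because NK cells express its receptors well. Hold off on Vectofusin-1, which does less and will not increase the gain.

1. Make 3% methylcellulose (about 56 kDa) in basal medium. Measure capillary flow times for 0.1–0.8% dilutions at 37°C. Divide each by water's time and multiply by 0.69 to get cP, then interpolate log viscosity to find the concentration giving 3 cP. Avoid overshooting, as the benefit falls again.
2. For each well, use 200 µL × that percentage / 3 of stock. Add 100,000 cells, vector and medium to 200 µL altogether, with 100 U/mL IL-2.
3. Wash in warm medium after 24 hours.
4. Count live marker-positive cells on day nine, and test viability and killing.

This rests on limited in vitro evidence, so try two donors first, at your lower dose, with plain medium beside 2, 3 and 4 cP.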